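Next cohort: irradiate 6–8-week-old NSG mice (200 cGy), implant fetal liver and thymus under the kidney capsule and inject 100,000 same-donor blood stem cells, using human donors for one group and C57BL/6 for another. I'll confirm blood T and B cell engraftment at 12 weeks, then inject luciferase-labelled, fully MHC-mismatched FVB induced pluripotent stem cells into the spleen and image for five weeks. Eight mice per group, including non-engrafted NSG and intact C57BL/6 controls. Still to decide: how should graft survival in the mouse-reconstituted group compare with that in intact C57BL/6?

Let's imagine that blood engraftment looks good and intact C57BL/6 mice reject, yet the grafts keep growing in our mouse-reconstituted group. What would we have missed? Counting lymphocytes doesn't establish function, and NSG hosts have poorly developed lymph nodes and lack complement C5. Could the rebuilt system simply be unable to reject?

For that, priming or killing would have to fail almost completely against a full MHC mismatch. Here, C57BL/6 T cells mature in matching thymus, with matching dendritic cells, and respond to mouse cytokines and adhesion molecules. Donor stem cells also supply NK and myeloid cells with intact cytokine receptors. We inject into the spleen, where priming can occur without lymph nodes, and cellular rejection doesn't require C5. The cross-species problems that weaken human reconstitution therefore largely disappear.

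Could we have induced tolerance instead? We expect tolerance to C57BL/6 and the NOD-derived host, but FVB is H-2q and foreign to both. Low MHC expression on pluripotent cells might delay recognition, but it rises with differentiation and applies equally in our intact controls.

So we should expect the mouse-reconstituted group to reject the FVB cells much as intact C57BL/6 mice do, perhaps somewhat later. As a rough estimate, signal should fall over one to three weeks and be at or near background by five, while it rises in non-engrafted NSG mice as teratomas form. The group is a sound control for whether the reconstitution procedure can support rejection.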